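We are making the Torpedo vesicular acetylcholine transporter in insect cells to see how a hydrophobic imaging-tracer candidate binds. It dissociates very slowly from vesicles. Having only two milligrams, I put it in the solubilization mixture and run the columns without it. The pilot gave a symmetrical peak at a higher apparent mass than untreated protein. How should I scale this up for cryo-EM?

Spend your compound on the purified protein first. Slow release from vesicles does not ensure that it will be there after your columns, and even gradient-stimulated inhibitors can bind in detergent without a gradient. Try 100 µM on ice for two hours, making sure compound exceeds protein. A tight binder may then tolerate one plain-buffer sizing run and concentration, so you need not supplement whole bottles of buffer.

Before scaling up, find out what that peak contains. The compound may have encouraged an insect protein complex to attach, so the higher mass demonstrates neither a filled site nor an oligomer. Note any color, run a gel, and search mass spectrometry data against the host's proteins. A uniform partner could help alignment, in which case dose at both stages. Check it by colocalization, co-immunoprecipitation and comparison with partner-free structures.

Labs have had mixed outcomes, and I am extrapolating from a related transporter. Freeze samples with and without the final incubation, compare their pockets and conformations, and model only the tracer you can see.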